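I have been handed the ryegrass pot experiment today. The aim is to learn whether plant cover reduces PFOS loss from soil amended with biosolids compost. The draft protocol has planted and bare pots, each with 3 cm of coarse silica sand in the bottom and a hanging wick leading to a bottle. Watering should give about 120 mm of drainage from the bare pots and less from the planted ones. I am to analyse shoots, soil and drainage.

The wicks will drain that sand, and its air-water interfaces will hold PFOS. At roughly 65 mm of drainage per centimetre, breakthrough needs about 195 mm. Both treatments could therefore yield nearly clean bottles whatever the soil releases.

I want the delay below a tenth of drainage, so I will replace the sand with stainless mesh. My estimate could be off severalfold and mesh is unproven, so I will first trickle PFOS and bromide through the unsaturated base, wick included, and compare arrivals. At harvest I will extract any underlayer with its pore water and count that as leached.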